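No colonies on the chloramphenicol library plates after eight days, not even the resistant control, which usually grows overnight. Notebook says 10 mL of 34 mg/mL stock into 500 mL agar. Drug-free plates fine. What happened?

If the notebook is right, the plates have 20 times too much chloramphenicol. Adding 10 mL of 34 mg/mL stock to 500 mL gives about 680 µg/mL, whereas the usual concentration for E. coli is 25 to 34 µg/mL. That is enough to stop even a resistant strain, which explains the control. The stock is 1000x, so you needed 0.5 mL.

Pour a fresh batch with 0.5 mL of stock per 500 mL, added once the agar has cooled to about 55 °C, and mix well. If your library is on a single-copy vector or has a chromosomal marker, use about 12.5 µg/mL instead, which is roughly 185 µL per 500 mL. Discard the rest of the old batch, and check whether the 10 mL came from a written protocol that needs correcting.

Before committing more library, streak the resistant control and a sensitive strain on a new plate and a drug-free one. Only the resistant strain should grow on the drug overnight. If it still fails, make fresh stock at 340 mg in 10 mL of ethanol, in case the old tube was mislabelled or misweighed, and take the control from its freezer stock. Growth on drug-free plates shows that the cells are alive, but not that they have kept the marker.

Replate the library from its glycerol stock, or repeat the transformation with about an hour of drug-free recovery. Include a dilution series so you can confirm that you have enough colonies for your coverage. If the old plates hold your only copy, wash them with LB before discarding anything, pellet and rinse the cells, and spread them on the correct plates. Chloramphenicol is mainly bacteriostatic, so some may recover, but after eight days expect a smaller, biased library and remake it if you can.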